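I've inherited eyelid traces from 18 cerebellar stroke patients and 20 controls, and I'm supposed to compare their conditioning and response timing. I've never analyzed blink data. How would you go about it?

I would score every trial automatically with one set of rules, check the scoring by eye, and then compare groups with mixed models. First find out the sampling rate, cue and puff times, which trials were cue-only, which eye was tested, and whether the signal is lid position or EMG. Then plot each person's trials aligned to the cue. The reflex blink should follow the puff at a short, consistent delay, which checks your alignment.

Subtract each trial's baseline, using about 200 ms before the cue, and scale position to that person's full blink. EMG needs rectifying and smoothing first. Reject trials with a blink already underway, and count rejections by group.

A reasonable starting definition of a conditioned response (CR) is closure exceeding 10% of a full blink, beginning at least 150 ms after the cue and before the puff. Earlier responses are usually treated as startle. For EMG, use a threshold several standard deviations above baseline. On cue-only trials, extend the window a few hundred milliseconds to catch late responses. Check a sample from everyone, blind to group, then freeze the rules.

For learning, plot percent CR in blocks of ten trials and fit a logistic mixed model with group, block, their interaction and age, allowing each person their own intercept and slope. The glmer function in R's lme4 does this. Comparing each person's overall percent CR with a Welch test is a good simple fallback.

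For timing, start with each person's median onset and peak latency, taking peaks from cue-only trials because the reflex obscures them otherwise. Without those trials, rely on onset. Require about five CRs per person and report how many people drop out, since poor learners supply the least timing data.

Weak learning can resemble poor timing, as small responses cross thresholds later and random lid movements may make up more of a poor learner's CRs. To check, plot amplitude against latency and look for small responses scattered across the window. Fit single-trial latencies with lmer, using group, amplitude, block, age and an intercept per person, provided the groups overlap in amplitude. Report the unadjusted result too, since a stroke could change both size and timing.

Finally, get the lesion sides and any hearing results. Deficits are usually greatest on the side of the lesion, so pooling both eyes can hide them.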